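A microbiome analyst would naturally assume that finding most genes of a pathway means finding the pathway. Yet in short bowel syndrome, stool can contain several bile acid conversion genes with almost none of the products. Bacteria without the pathway probably carry similar genes.

A microscopist might equally assume that βIII-tubulin staining around cultured retina represents axons. After loss of blood supply, however, more support cells crawl out, some bearing that protein, and regeneration is overestimated. Both are trusting a signature that has other owners.

**Worked case**

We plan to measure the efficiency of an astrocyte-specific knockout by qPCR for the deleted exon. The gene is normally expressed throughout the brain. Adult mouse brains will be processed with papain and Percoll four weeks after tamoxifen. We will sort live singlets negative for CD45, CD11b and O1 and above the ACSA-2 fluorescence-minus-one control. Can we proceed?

Here too, crossing one threshold confers identity, so signal from any other qualifying source is charged to the target. Weakly stained events correspond to the unrelated bacteria and wandering support cells. Because other lineages retain the gene, their transcripts would make deletion look less complete, and a good mouse line might be abandoned.

The gate needs changing first. ACSA-2-intermediate events deliver neuronal and endothelial RNA despite every planned exclusion, and despite how badly adult neurons tolerate dissociation. Whether that RNA arrives in cells or fragments is unknown. Draw high and intermediate gates, refine the boundary using their distinct scatter, and collect only ACSA-2-high cells from both knockouts and controls. Run Snap25 and Pecam1 beside the deleted exon, and confirm that both are very low before calculating efficiency.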